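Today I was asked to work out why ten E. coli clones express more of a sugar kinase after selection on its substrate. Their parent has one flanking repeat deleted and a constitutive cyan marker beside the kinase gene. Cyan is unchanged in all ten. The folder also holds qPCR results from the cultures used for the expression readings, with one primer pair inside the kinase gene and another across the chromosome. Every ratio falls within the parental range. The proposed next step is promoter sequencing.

Could extra copies be hiding here? That happens when dosage is inferred from an unselected neighbor, because duplications can form without repeats and leave the neighbor out. But these primers sit inside the selected gene, with a distant reference, and the DNA came from the cultures that showed high expression. The single-copy call therefore does not depend on cyan, and I can accept it. I will sequence the ten promoters as proposed, rebuild any changes in the parent, and look upstream or in trans wherever the promoter is unchanged.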